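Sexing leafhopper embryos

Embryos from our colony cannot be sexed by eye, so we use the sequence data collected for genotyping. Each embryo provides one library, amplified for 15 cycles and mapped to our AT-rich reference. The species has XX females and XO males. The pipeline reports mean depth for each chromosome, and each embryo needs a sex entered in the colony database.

Read depth in an amplified library depends on base composition as well as copy number. In Strongyloides ratti, XX larvae can lack about a third of their expected X coverage, apparently because the X is two points poorer in GC. A cutoff of 0.75 would call such females male.

1. Compare GC content between the X and autosomes, because even a small gap may matter in AT-rich DNA.
2. Sequence several adult females, diluted to embryo-level input, with the same enzyme, cycles, instrument and filters. This is the essential step, since labs' experiences conflict and our insects may show no bias.
3. Average their X:autosome ratios to obtain b, which represents two X copies under our protocol.
4. Divide each embryo's ratio by b to remove the shared bias. Record values near 1 as female and near 0.5 as male, leaving intermediate values unassigned.
5. Confirm that corrected values agree across X scaffolds and GC bins, because disagreement suggests poor calibration or a mapping or assembly fault.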